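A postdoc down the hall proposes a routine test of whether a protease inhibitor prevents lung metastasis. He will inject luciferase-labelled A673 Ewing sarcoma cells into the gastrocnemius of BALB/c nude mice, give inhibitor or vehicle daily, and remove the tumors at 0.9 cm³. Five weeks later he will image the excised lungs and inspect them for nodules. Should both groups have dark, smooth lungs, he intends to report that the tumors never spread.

That report would not follow from those observations. When A673 grows in the muscle of BALB/c nudes, roughly half of untreated mice develop lung metastases that are microscopic and escape both the camera and the eye. His inhibitor could work well and still leave two groups that look identical.

The plan needs histology. He should fix every lung, however healthy it looks, cut sections, stain them with hematoxylin and eosin, and compare the fraction of mice with tumor in each group. How much sectioning itself overlooks is unsettled, so a negative should be recorded as "none detected."

Because this finding varies from one laboratory to another, he should begin with about ten untreated mice. After confirming that his cells emit light, he should image their lungs and section every one. If all the slides are negative, he should cut further, and reconsider the model if both readouts stay empty. Otherwise, the incidence on those slides should set his group sizes.

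I would approve the experiment with stained sections as its primary endpoint.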